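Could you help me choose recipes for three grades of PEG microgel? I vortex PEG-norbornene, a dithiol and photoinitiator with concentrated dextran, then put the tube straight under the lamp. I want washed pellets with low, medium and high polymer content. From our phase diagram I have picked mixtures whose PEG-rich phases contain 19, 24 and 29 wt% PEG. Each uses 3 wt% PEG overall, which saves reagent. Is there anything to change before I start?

Vary overall PEG instead, because those recipes will probably give similar pellets. Vortexing appears to partly homogenize the phases, so after immediate curing, polymer content follows overall PEG roughly linearly rather than the equilibrium phase composition. Try 2.3, 3.7 and 5.1 wt%, with enough dextran to stay well inside the two-phase region. Measure identically packed pellets by thermogravimetry, fit a line with an intercept, and interpolate your grades. Cure promptly, since long waits raise polymer content. Stiffness also depends on phase volume ratio. Evidence is limited, so check that two of your original recipes really match.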